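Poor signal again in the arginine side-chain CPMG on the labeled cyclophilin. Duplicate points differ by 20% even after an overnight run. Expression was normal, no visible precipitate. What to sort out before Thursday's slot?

Assuming this is the proton-detected Nε experiment, my first suspect is Hε exchange with water. A 20% scatter suggests signal-to-noise of only about 5 to 7, so another overnight run won't rescue it. Measure the sample's pH, then get an hour for a 1D proton spectrum, arginine HSQCs at 25 and 10 °C, and the CPMG reference plane.

If cooling strengthens the HSQC, run colder and move toward pH 6, testing an aliquot first. If it stays weak while the methyls look normal, check incorporation by mass spectrometry, since normal expression says nothing about labeling. If you fed labeled arginine to ordinary E. coli, look up the dose, as incorporation can fall steeply below about 80 mg/L. Poor incorporation means regrowing with more, and since that threshold varies, check a small culture at 120 to 200 mg/L first. Weak methyls point to concentration or soluble aggregates, so check A280 and gel filtration, aiming for 0.5 to 1 mM with fresh reductant.

A good HSQC with a poor CPMG implicates the setup. Put the nitrogen carrier near 85 ppm, recalibrate pulses, and shorten the relaxation period until about half the reference intensity survives. If strong peaks still scatter, interleave the points and check heating compensation.

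On Thursday, record a quick duplicate pair first and commit only if it projects to errors under 5%. Otherwise, use fewer frequencies with more scans, or try carbon detection if the arginine carries 13C.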